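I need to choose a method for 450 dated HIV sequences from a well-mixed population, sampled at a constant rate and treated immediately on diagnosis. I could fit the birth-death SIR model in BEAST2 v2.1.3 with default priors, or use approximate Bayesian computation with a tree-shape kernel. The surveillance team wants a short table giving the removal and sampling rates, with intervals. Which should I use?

This model contains two parameters that can compensate for each other, since early growth depends on population size times per-pair transmission rate. Such pairs can be badly wrong individually. Indeed, these BEAST2 settings can make the population about fivefold too large and transmission about tenfold too slow. The reason is unknown and labs' results vary, so anyone reporting those two should check them against the kernel method and simulations.

But neither appears in my table. Removal and sampling are the rates that BEAST2 estimates well even when the other two are off, and the kernel method is less accurate for them. Switching would buy me worse answers. I'll use BEAST2, confirm convergence as usual, and report the two rates with their intervals.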